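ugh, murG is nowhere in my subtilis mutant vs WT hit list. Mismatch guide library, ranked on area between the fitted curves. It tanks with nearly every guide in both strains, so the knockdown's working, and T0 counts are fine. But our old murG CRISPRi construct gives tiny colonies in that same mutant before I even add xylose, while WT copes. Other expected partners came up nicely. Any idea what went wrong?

Most likely murG is too sensitive for the area score. If nearly every guide tanks in both strains, both curves bottom out and there is almost no area between them, so only the weakest guides can show a difference. Your old construct points the same way: the xylose promoter leaks, so the tiny colonies suggest an interaction at slight knockdown.

Add a second score for every gene, since more partners may be hiding there: mutant minus WT fitted fitness at zero predicted guide strength, or the weakest strength covered if no guides lie near zero. Don't force the curves through zero, because even the weakest guides can repress. Negative means the mutant suffers more. Bootstrap 95% intervals, including replicate variation, and report candidates where either score's interval excludes zero.

Plot the individual murG guides for both strains and look at the weakest few, along with their raw endpoint counts. If several survive in WT but drop further in the mutant, the signal is there and the fit or area score diluted it. One guide alone could just be mispredicted. If counts are near zero in both, that's saturation, and rescoring won't recover it, so report murG as unresolved by the screen and flag other genes like it.

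The quickest bench test is to put two or three of the weakest guides, your old guide and a non-targeting control into both backgrounds, then spot dilutions on no xylose and roughly 0.001, 0.01, 0.1 and 1%. You're looking for the mutant to fail at a lower dose, relative to its own control. Use fresh transformants, since tiny colonies readily pick up suppressors. If the rebuilt old guide no longer shows the difference, suspect a second mutation in the original strain. Run growth curves in your screen medium too, because cell wall phenotypes can differ between plates and broth, and high magnesium can mask them.

For the next screen, add a sample at three to five doublings and a low or no xylose arm, or include weaker murG guides if you're reordering.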